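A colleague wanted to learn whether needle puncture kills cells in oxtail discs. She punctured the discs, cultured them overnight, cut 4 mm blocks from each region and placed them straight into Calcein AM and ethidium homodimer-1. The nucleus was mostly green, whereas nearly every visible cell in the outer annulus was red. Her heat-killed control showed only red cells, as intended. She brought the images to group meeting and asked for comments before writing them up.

Reporting that puncture killed the outer annulus could mistake unstained cells for absent survivors. In this dense tissue, Calcein AM can fail to label living cells, even in small blocks, while ethidium continues to label dead ones. Poor penetration is the likely reason. Uninjured outer annulus can therefore score around 3% when about 90% of its cells are alive. The nucleus is less affected, so her pattern could arise without any injury. Her killed control would look identical either way.

She should repeat the experiment, treating the blocks with Collagenase P at 1 mg/mL in serum-free, high-glucose DMEM for 1 hour at 37°C before staining. She also needs a freshly dissected, unpunctured disc, with nucleus, inner annulus and outer annulus processed separately in the same way. Microscope settings should be fixed using both the fresh and the killed tissue.

The puncture results become interpretable once every fresh region scores above roughly 85% and killed tissue scores near zero. If fresh annulus stays low, she must resolve dye access first. Her present images cannot establish whether the needle harmed it.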